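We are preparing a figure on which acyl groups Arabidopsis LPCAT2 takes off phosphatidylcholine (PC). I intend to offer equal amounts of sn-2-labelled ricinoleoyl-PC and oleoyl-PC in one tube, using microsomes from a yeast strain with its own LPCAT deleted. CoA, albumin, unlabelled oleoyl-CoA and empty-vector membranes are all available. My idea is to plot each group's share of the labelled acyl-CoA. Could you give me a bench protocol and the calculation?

A figure drawn from acyl-CoA alone would show oleate as the favourite and ricinoleate as barely used, which is backwards. In yeast microsomes, oleate released by LPCAT2 is mostly recovered as acyl-CoA, but nearly all the ricinoleate appears as free acid. Unlabelled oleoyl-CoA does not prevent this. Extraction sends the free acid into chloroform and leaves acyl-CoA with the aqueous phase and denatured protein, so you need numbers from both.

1. Apply 4.5 nmol of each labelled PC, 9 nmol altogether, in benzene to freeze-dried microsomes containing 43 µg protein. Dry off the solvent. Do the same with the empty-vector membranes.
2. Start the reaction with 100 µl phosphate buffer, pH 7.2, containing 200 nmol CoA, 1 mg albumin and 10 nmol oleoyl-CoA. Give it one hour at 30 °C.
3. Extract using acetic acid and chloroform/methanol, and throw nothing away.
4. Run the chloroform phase on a thin-layer plate. Count free ricinoleic and oleic acids separately. This step matters most, since it holds almost your entire ricinoleate signal.
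5. Rinse the aqueous phase and protein with chloroform, then saponify and acidify. Extract the fatty acids, separate them and count each one. These represent the acyl-CoAs.
6. Express everything in nanomoles. For each acyl group, add the results of steps 4 and 5, and subtract the equivalent total for the empty vector.
7. Divide the corrected ricinoleate total by the corrected oleate total to get the selectivity.

Expect ricinoleate to come out several times higher, with only a trace of it as intact CoA ester. The ester probably forms and is then split by yeast thioesterases, although some direct release by a phospholipase is possible. Your totals include the product in either event. Plot one bar of net release per acyl group, and label the axis "acyl-CoA plus free acid".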